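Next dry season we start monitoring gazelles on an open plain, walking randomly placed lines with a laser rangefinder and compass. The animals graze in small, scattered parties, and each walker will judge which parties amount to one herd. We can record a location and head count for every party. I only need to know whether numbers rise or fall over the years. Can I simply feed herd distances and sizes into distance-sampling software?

First find out whether you record fewer gazelles at a distance, or merely fewer herds. Tuna spotters, who also set their own group boundaries, report fewer, larger groups far from the aircraft, with roughly unchanged totals of schools and biomass. They may be breaking up near clusters and joining far ones, or schools found on detours to sightings may make up for distant ones missed. Whether walkers produce that pattern is something your first season can show.

Using each party's perpendicular distance, plot total parties and total animals in bands of equal width. Add herd counts and parties per herd, and resample lines for intervals. Go by the totals, since a curve fitted to herds could compensate for animals already in your notebook.

When totals fall away, pull in the distance limit or use the software as planned. When the intervals rule out an appreciable fall, a strip transect is a sensible starting point. Count all herds with a party inside the level range and divide their animals by the strip's area. Over the years, check that the share of animals beyond the edge is stable and that a strip half as wide tells the same story. Provided both hold, follow your gazelles with that relative index.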